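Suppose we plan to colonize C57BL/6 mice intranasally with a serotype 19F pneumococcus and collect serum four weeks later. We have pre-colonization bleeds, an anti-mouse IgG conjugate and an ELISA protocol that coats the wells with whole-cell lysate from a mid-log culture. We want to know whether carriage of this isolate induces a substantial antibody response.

Start with what produces the signal. An antibody registers only if its antigen is on the well, so absorbance depends on both serum and coating. Fixing total protein fixes the sum of the bacterial proteins, while each one's share still depends on growth conditions. A low reading can therefore mean scarce antibody or scarce antigen.

This matters in practice. Sera from colonized mice generally react weakly with mid-log broth lysate and more strongly with equal protein from biofilms, provided the coating strain forms good biofilms. It follows that we should hold the serum constant and vary the coating:

1. Stain the isolate's biofilm with crystal violet. If there is little, include a strong former such as TIGR4.
2. Grow biofilms for 24 hours on polystyrene, wash twice and collect the adherent cells. Harvest broth cells at an optical density of 0.3–0.5.
3. Lyse both identically with detergent and coat separate wells at 2 µg/mL.
4. Test every bleed on each coating at 1:1,000.

We will judge the response from the two readouts together and report both.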